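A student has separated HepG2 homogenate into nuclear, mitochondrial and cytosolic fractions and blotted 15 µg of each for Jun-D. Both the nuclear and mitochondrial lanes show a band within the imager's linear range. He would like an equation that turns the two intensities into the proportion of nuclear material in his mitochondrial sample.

A band sums protein carried over and protein that belongs in the fraction. At equal loading, the mitochondrial signal is therefore M = fN + R, where N is the nuclear signal, f the contaminating proportion and R the resident contribution. Taking f = M/N requires R = 0. Jun-D, like c-Jun, resides in HepG2 mitochondria, and there is no established R to subtract. For histone H3, R is effectively zero. Probe for H3 instead, requiring a strong nuclear band and at most a mitochondrial trace on long exposure, whatever Jun-D shows.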